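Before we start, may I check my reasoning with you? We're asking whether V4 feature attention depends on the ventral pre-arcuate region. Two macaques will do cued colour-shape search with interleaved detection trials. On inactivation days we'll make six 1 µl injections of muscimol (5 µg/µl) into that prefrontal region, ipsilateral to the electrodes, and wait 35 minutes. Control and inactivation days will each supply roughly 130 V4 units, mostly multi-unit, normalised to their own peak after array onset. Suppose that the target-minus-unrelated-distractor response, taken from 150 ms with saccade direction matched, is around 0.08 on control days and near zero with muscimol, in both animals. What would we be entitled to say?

Peak normalisation and target-minus-distractor comparisons were built for visually driven units, and they assume that the peak is a sound yardstick and that the two groups sample similar cells. Your recordings should meet those conditions. The muscimol is far from V4, whose early response comes mainly from feedforward input, and pooling neurons into multi-units affects both kinds of day alike.

The main thing I would weigh is whether units are simply less responsive on muscimol days. A general fall in gain would shrink the peak and the difference together, so your normalisation cancels it. To take 0.08 to nearly zero, responses would have to be mostly background firing or noise, or the sustained response would have to collapse. That is unlikely after a remote injection and would be obvious in your raw rates and in the stimulus responses on detection trials.

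The other consideration is spread. Six microlitres can silence tissue over a few millimetres, possibly reaching the neighbouring frontal eye field. Matching saccade direction makes altered movement planning a poor explanation for the loss, so this chiefly limits how finely you can draw the anatomical boundary.

Your reasoning holds. With a reliable control-versus-muscimol difference in both animals, you could say that activity in the injected ventral pre-arcuate region is necessary for normal feature-based modulation of ipsilateral V4 during this search, and that silencing it largely abolishes the effect in your window. You could not yet say that the influence travels by a direct projection, or that the region generates the signal itself.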